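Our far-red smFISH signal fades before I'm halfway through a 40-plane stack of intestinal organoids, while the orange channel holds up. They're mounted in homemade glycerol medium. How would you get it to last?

Switch to a fresh oxygen-scavenging mount. Far-red cyanines such as Cy5 and Quasar 670 are particularly prone to oxygen-dependent bleaching, and plain glycerol gives little protection.

The usual choice is GLOX, which is 2x SSC, 10 mM Tris at pH 8 and 0.4% glucose. Equilibrate the organoids in that for 5 to 10 minutes, then mount in 100 µl of it containing 1 µl each of glucose oxidase (3.7 mg/ml stock) and catalase suspension. Adding 1 to 2 mM Trolox helps further. Seal the coverslip over a spacer and image within two or three hours, as the buffer gradually acidifies.

If it still fades, work through these:

- The light dose may be too high. Acquire far-red as a complete stack first and DAPI last, find fields in another channel, and try lower power with longer exposures. Steps of 0.3 µm are usually sufficient.
- The loss may be due to depth. Organoids scatter light, and refractive index mismatch blurs deeper spots, although that should affect orange too. Match the objective to the mount, ideally using water or silicone immersion with GLOX.
- An additive may be responsible. If your recipe contains p-phenylenediamine, leave it out, since it can degrade cyanine dyes. Avoid thiols too, as they drive these dyes into dark states.

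The quickest check is to take a stack in reverse on a fresh organoid. If the last planes acquired are always dim, it is bleaching, whereas if the deepest planes are always dim, it is optical. Returning to the first plane afterward will confirm it.

If you need slides that keep, try ProLong Diamond or ProLong Glass, allowing for a full cure and some shrinkage. Glass is the better match for an oil objective in thick samples. Failing that, relabel with ATTO 647N, which is much more photostable but somewhat stickier, or swap colors so that your weakest target is in orange and the most abundant is in far-red.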